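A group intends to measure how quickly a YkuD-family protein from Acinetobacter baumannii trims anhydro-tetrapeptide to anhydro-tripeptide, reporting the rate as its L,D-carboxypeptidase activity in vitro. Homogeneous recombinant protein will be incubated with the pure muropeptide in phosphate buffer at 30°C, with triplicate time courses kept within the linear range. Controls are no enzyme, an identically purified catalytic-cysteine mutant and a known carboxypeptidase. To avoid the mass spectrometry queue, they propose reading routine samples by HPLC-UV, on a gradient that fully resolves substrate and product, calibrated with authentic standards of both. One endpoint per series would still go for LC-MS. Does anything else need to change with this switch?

The detector is changing from one that identifies molecules by mass to one that sees anything absorbing at around 205 nm, so what matters is whether a reaction sample differs from your standards in a way that could alter the peak areas.

The tripeptide has one fewer amide bond than the tetrapeptide and should absorb somewhat less per mole. That would bias a simple ratio of areas, but you are calibrating each compound against its own authentic standard, which takes care of it. The anhydro ring also prevents the sugar from interconverting between anomers, so there are no split peaks to complicate integration.

Reaction samples also contain protein, buffer and released D-alanine. Phosphate is nearly transparent at these wavelengths, and free alanine absorbs weakly and runs near the solvent front on a reversed-phase column. Anything carried in with the protein preparation should also appear with the identically purified mutant, where you would see it as background. That mutant addresses a contaminating peptidase too, while the no-enzyme control covers spontaneous breakdown.

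The more interesting possibility is that the active enzyme makes something the controls cannot. YkuD-family proteins can act as transpeptidases, so some substrate might become a cross-linked dimer, which also releases D-alanine. That would mislead an assay based only on alanine release or substrate loss, but you are measuring the tripeptide itself. A dimer would be unlikely to coelute with it, and the LC-MS endpoint examines the sample in which any side product should be most abundant. With one pure substrate and homogeneous protein, there are few other candidates to hide under that peak.

UV is less sensitive than mass spectrometry, but muropeptides are readily measured this way at ordinary micromolar assay concentrations, and your calibration curves already show the usable range. Triplicate time courses within the linear range then give you the rate directly, and the known carboxypeptidase shows that the method detects conversion.

Nothing else needs to change. Move the routine samples to HPLC-UV and keep the LC-MS endpoint as proposed.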